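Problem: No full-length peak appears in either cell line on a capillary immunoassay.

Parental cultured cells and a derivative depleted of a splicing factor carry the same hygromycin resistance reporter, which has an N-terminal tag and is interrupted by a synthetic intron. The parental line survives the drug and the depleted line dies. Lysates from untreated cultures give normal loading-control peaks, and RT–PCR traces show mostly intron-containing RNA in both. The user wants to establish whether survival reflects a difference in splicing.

Likely cause: The intron is too weak for this readout. A trace of enzyme can protect a cell, so a construct that leaves one line drug-sensitive may yield too little for the instrument even in the survivors.

Check: Run an efficiently spliced version alongside. Also look for a short tagged product from unspliced RNA, if it falls within the separation range. Its presence shows that the reporter is expressed. If these controls work, your comparison is below the detection limit, and it cannot show that the lines splice equally.

Remedy: Make several versions of increasing intron strength, and test each in both lines for survival, RNA and protein. For the instrument, adopt one whose parental peak stands well above baseline and whose depleted-line peak is distinctly lower. Both lines may resist hygromycin with this version, so retain the original for survival assays. The strongest version may conceal the defect. Report all versions together.

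If the construct cannot be changed: Use exon-junction RT–qPCR, validated on intron-containing and intronless plasmids, and normalize to a second transcript from the vector.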